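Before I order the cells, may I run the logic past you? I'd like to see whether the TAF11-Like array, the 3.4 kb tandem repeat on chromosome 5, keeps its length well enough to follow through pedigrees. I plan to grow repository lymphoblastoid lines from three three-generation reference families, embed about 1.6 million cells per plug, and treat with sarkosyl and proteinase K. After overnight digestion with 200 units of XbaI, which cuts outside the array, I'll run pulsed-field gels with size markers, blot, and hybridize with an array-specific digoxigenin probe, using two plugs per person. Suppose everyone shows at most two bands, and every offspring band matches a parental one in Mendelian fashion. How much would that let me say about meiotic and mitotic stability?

You could say that the array is stable enough to follow through these pedigrees, with no detectable meiotic or mitotic length change. That would support using it as a marker, though rare changes would remain possible.

For meiosis, I'd count the informative transmissions, two per child where the alleles can be told apart. If you scored, say, 60 without a new size, the 95% upper limit would be roughly 3 in 60, or 5% per transmission. "Matching" also means within gel resolution. On a fragment of a few hundred kilobases, one or two 3.4 kb units could slip by, so run relatives in neighbouring lanes.

For mitosis, having at most two bands means that no resolvable variant has reached a substantial share of a culture, roughly a tenth or more depending on the blot. Rarer variants would be invisible, and these lines can become nearly clonal, so I'd limit the claim to the cultures tested. Duplicate plugs check the preparation and digestion, but they sample the same cell population.

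Could cells from an unrelated donor mislead you? They would add foreign bands, mimicking instability, or break the inheritance pattern if they took over. Your supposed result shows neither, and contamination too slight to see wouldn't erase the true bands, so it doesn't affect this conclusion.

The logic holds, and I'd go ahead and order the cells.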